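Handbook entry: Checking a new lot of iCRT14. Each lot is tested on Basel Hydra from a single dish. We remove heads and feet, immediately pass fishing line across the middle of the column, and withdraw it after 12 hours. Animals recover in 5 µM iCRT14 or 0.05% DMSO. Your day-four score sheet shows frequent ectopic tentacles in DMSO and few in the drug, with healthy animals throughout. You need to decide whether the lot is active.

1. Check the strain, because AEP can give no ectopic heads even untreated, despite inducing Wnt genes as the responsive Basel and 105 strains do. These animals are all Basel, so background cannot explain the reduction.
2. Keep the surgery as written. A second amputation removes suppression by the regenerating oral end when you want aboral heads, but these wounds are lateral.
3. Compare ectopic tentacles per animal between treatments as usual. Accept the lot if counts are clearly lower, because that is the expected effect of TCF inhibition.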